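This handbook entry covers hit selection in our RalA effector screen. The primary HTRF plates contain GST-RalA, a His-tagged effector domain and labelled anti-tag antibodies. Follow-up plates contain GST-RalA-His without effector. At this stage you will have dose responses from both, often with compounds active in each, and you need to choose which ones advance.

1. Retain compounds that inhibit GST-RalA-His. It contains the target, so real RalA binders may lower its signal even without effector.
2. Titrate them against His-tagged GST at the same protein concentration, with identical antibodies and buffer. This tests detection without RalA.
3. Reject those inhibiting His-tagged GST near their primary potency, because their effect needs no target.
4. Where that control stays flat, measure binding to GST-free RalA by thermophoresis or SPR. The pattern has little validation, and protein aggregation or denaturation could also produce it.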